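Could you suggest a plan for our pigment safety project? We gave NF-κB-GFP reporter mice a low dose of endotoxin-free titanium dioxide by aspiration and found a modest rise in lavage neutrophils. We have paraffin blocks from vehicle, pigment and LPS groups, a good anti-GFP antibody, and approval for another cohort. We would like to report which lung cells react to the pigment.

Use the new cohort for qPCR on purified cells. A stimulus this mild may leave every cell GFP-negative despite inflammation, probably because staining is too insensitive. Bright LPS sections only prove that strong activation shows.

Isolate type II cells and neutrophil-free macrophages early and at the whole-lung transcript peak, with at least four independent preparations per group. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalised to Actb and Hprt. A population responds if several genes rise reproducibly over its time-matched vehicle counterpart, whatever your blocks show.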